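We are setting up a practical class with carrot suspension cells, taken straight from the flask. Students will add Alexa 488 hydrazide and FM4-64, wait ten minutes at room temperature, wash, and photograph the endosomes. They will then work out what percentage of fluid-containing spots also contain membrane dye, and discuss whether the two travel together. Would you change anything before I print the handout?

Change the loading step. The cell wall may let one dye through sooner, giving single-coloured endosomes that students would mistake for sorting. Have them incubate prechilled cells with both dyes at once for roughly 45 minutes on ice, where diffusion continues but endocytosis stops. They should then rinse in ice-cold medium and allow about 40 minutes at room temperature before imaging. These conditions have only modest support, from Chara, so rehearse first. Check that carrot cells resume uptake, find where longer loading stops improving overlap, and run your original pulse alongside with the same chase.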